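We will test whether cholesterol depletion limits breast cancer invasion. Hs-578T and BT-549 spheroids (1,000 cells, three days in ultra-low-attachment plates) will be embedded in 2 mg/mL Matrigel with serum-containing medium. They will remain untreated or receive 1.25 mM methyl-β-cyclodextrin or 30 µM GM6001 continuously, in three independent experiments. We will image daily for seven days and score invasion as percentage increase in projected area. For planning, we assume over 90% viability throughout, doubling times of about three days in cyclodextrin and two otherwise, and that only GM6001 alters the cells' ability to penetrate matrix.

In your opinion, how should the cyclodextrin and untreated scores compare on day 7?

I start with what projected area responds to. It grows when cells move into the matrix, but also when they divide and the spheroid gets bigger. On the stated assumptions, cyclodextrin leaves penetration unchanged, so I need to know whether slower division alone could separate the scores appreciably.

Over seven days, untreated cells double 3.5 times, giving about 11 times the starting number. Treated cells double about 2.3 times, giving about five times. For a compact sphere with constant cell size, area scales as cell number to the two-thirds power, so the areas rise about 5.0-fold and 2.9-fold. With no invasion at all, I would therefore see increases of roughly 400% and 190%. Viability above 90% offers no protection, because living cells can simply divide more slowly.

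Could invasion swamp that difference? These lines can invade, and an equal outward migration in both groups would narrow the relative gap. However, it would have to dominate the area to hide a more than twofold difference in cell number, and the larger population also supplies more cells to the invading front. I would expect it to change the exact scores while preserving their order.

I expect the cyclodextrin score to be clearly lower on day 7, roughly half the untreated score if growth dominates, even though the cells' ability to invade is unchanged. It could look like the GM6001 result for an entirely different reason. To test invasion, I would repeat the comparison with division arrested in all groups, for example with a validated mitomycin C pretreatment, and measure protrusion length or cell distance beyond the core during the first 24 to 48 hours. Matrix-free spheroids given the same treatments would show how much of the difference comes from growth.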